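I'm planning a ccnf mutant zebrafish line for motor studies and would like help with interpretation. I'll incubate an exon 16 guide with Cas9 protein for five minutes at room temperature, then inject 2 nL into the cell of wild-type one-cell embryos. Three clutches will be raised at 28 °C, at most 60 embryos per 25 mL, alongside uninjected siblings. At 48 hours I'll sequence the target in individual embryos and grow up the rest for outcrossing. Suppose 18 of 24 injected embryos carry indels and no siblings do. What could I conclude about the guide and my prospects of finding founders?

I'd start with what separates the injected embryos from their siblings. Both share parents and rearing conditions, so inherited variants or sequencing artefacts should turn up in both groups. Indels at the expected cut site in 18 injected embryos and no siblings are very hard to explain except by cutting.

The injected embryos also received a needle wound and active Cas9 protein, and I only see the survivors. Could toxicity skew that sample? It would have to kill many embryos, and do so according to their editing, to shift the figure much. Cas9 protein at ordinary doses is generally well tolerated, with no reason to expect much worse survival than with mRNA. Losing the most heavily dosed embryos would, if anything, make me underestimate activity. Besides, the fish being raised come from the same surviving pool as those sequenced, so early losses apply to both. Comparing survival with the siblings is enough here.

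What doesn't carry over exactly is the step from whole embryo to germline. Each injected fish is a mosaic, and its few germ cell precursors may carry different alleles from the rest of its body. So 75% of embryos with indels means neither 75% of alleles edited nor 75% of offspring carrying mutations. Transmission would have to be very rare to spoil the plan, though, and that is unlikely if the edits are abundant enough to show in ordinary Sanger traces. Trace-level calls from deep sequencing would be less encouraging.

I'd conclude that the guide works well, with detectable editing in about 75% of embryos (roughly 55 to 90%, given the sample size), and that the prospects of finding founders are good. I'd raise a few dozen fish, outcross 10 to 20, and screen about 20 to 30 embryos from each, expecting several founders with varying transmission. I'd then sequence the F1 carriers to choose alleles, checking the transcript before calling any a null, since a frameshift as late as exon 16 may leave a truncated protein.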